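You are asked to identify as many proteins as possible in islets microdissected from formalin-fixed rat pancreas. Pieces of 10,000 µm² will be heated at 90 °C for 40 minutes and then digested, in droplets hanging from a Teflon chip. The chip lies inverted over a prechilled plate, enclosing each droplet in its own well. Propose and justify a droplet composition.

Model answer: Evaporation seems the chief danger, but the enclosed wells saturate with vapour and suppress it. More relevant to the recipe is how little solid the liquid touches. Customary additives for tiny samples were chosen for vessels with adsorbing walls, and away from those walls they may bring only their drawbacks.

The customary choice would be the detergent dodecyl maltoside (DDM), which probably has little adsorption to block here. With fixed tumour tissue in this format, omitting it can give the most identifications, and even small additions can reduce them. The cause is unresolved. Including it by habit might thus leave islet proteins undetected.

I would start with 13 µL of 25 mM triethylammonium bicarbonate in water, without detergent. As reports conflict and islets may differ, I would also test 0.02% and 0.1% DDM, on five or more matched pieces per condition. After searching the conditions separately, I would retain plain buffer unless DDM gave more identifications.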